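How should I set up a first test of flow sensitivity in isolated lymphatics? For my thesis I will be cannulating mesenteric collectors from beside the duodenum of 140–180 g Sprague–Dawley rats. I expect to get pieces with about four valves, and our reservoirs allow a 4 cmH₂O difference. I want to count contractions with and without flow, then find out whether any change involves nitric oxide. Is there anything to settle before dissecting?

Most people would mount the whole piece in Krebs-albumin and apply the gradient, but with standard tips of about 100 µm, roughly nine in ten three- or four-valve segments will not slow. You could easily decide that these lymphatics ignore flow. The likely explanation is that their resistance leaves too little shear to release much nitric oxide.

Trim to two valves. Most such segments respond with nothing added, and you can expect frequency to fall by around half at your largest gradient, with considerable variation. Differences in animals, preparation or flow delivery may contribute to that contrast, but short segments remain your best bet.

Fill resistance-matched pipettes, with tips near 100 µm outer diameter, with Krebs plus 0.5% albumin. Let the mounted vessel settle at 37°C and 3 cmH₂O for 45–60 minutes, then superfuse with albumin-free Krebs. Hold inlet/outlet pressures at 3/3, 4/2 and 5/1 cmH₂O for two minutes apiece. Go back to 3/3 for up to ten minutes, and accept the vessel only if amplitude reaches at least 75% of baseline. When flow has no effect, check the endothelium with 1–10 µM acetylcholine, which normally lowers the rate by about a third.

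Next, put 100 µM L-NAME in the bath for 20–30 minutes and run the same vessel through the pressures again. This blocks nitric oxide synthesis and abolishes the flow response in unsupplemented two-valve segments. Stay away from 1 mM, which makes contractions fade even without flow.

Should a later project require long pieces, try a few in plain solution first. If they fail, 1 mM L-arginine throughout the tubing, pipettes and lumen makes most respond, though you must report this as pharmacological enhancement. Arginine competes with L-NAME, so slowing that survives the blocker would not rule out nitric oxide.

For your thesis question, use two-valve segments without arginine, before and after L-NAME.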